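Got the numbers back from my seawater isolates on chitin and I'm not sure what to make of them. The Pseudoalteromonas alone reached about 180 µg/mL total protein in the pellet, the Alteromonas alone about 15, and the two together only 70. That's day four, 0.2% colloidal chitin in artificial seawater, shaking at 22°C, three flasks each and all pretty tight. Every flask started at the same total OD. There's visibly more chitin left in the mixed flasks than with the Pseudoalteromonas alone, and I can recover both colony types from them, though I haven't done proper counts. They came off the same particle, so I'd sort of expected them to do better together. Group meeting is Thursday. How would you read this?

My best reading is that the Alteromonas is living off the Pseudoalteromonas. Chitinases release soluble sugars outside the cell, where a poor degrader can take them without contributing much enzyme. That leaves the degrader with less to grow on and make more chitinase, which fits both the lower protein and the leftover chitin. Degraders and scavengers commonly share particles, so being isolated together needn't imply cooperation. A large enough share of scavengers can stall both strains, but other mixtures catch up or even outyield the degrader alone, so check whether your gap lasts.

The main alternative is the inoculum. Assuming a 1:1 mix, those flasks started with half as much Pseudoalteromonas, and 70 isn't far below half of 180. If the cultures were still growing on day four, that could explain much of the gap. Direct inhibition by the Alteromonas comes third, and recovering both colony types doesn't exclude it.

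I'd next run Pseudoalteromonas alone at full and half inoculum, Alteromonas alone at half, and the same mixture, all in triplicate. Sample on days 0, 2, 4 and 7 for protein, residual chitin and counts of each colony type, continuing until the mixture itself plateaus to separate delay from lost yield. Vortex hard and plate the whole suspension, because letting the chitin settle loses attached cells. Settled chitin height in a narrow tube gives a cheap estimate of what's left.

If the half inoculum alone matches the mixture, the gap was a starting density effect. If Alteromonas grows better in the mixture while Pseudoalteromonas falls below its half inoculum control, that supports exploitation. To check the mechanism, see whether Alteromonas grows on N-acetylglucosamine and on filtered supernatant from the degrader's chitin culture. Spot it on a Pseudoalteromonas lawn too, where a clear zone would suggest inhibition. Then hold the Pseudoalteromonas inoculum fixed and try 10, 50 and 80% Alteromonas at two chitin concentrations, since both ratio and substrate can change the outcome.

For Thursday, show the individual flask values and, if you still have the flasks, a photo and counts from dilutions plated on marine agar today. I'd say that by day four, at this ratio, the coculture made about 60% less pellet protein and left more chitin, consistent with exploitation, and that the matched inoculum control and time course come next.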